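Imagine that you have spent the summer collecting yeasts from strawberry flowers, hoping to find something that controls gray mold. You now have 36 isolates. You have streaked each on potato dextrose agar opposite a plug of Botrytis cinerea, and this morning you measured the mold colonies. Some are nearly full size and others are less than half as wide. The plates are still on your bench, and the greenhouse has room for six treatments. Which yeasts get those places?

Most of you would choose the yeasts beside the six smallest colonies. But your ruler only recorded how far the mold traveled. A tiny colony may be perfectly healthy, while a broad one may have spread and then died. To tell which is which, you must give the mold a chance to grow again.

Let us build the experiment properly. Use at least two Botrytis strains, because a yeast that kills one may spare another, and pour three or more plates per pairing. Grow the mold alone, and also beside a yeast known to be inactive, since even that can cost it a fifth or so of its diameter. With filamentous candidates, you would pair the mold with itself too.

Measure before the controls touch the rim. Inhibition is 100 × (C − T)/C, where C is the diameter alone and T is the diameter beside the yeast. Keep watching for paling, a hint of lysis that can take over a week.

Now comes the step that matters most. From every plate, including controls and unimpressive pairings, move a plug of mold to fresh agar. Keep its size and position constant, and stay clear of the yeast. When control plugs have grown well, measure the new growth, leaving out the plug. Vitality is 100 times treated regrowth divided by control regrowth. Zero suggests death, and about 100 means full recovery. Check that replicates agree, and flag any plug that sprouts yeast, because the mold there might still be merely suppressed.

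Write down both scores for each strain. Favor yeasts that stop or greatly reduce regrowth of one strain and inhibit the rest more than the inactive yeast does. Then add other killers and your best reversible inhibitors, confirming the identity and safety of each.

There is no validated way to weight the scores, and killers are not proven to protect plants better. So test both kinds on strawberries, ideally against a natural mix of strains. And remember that yeasts acting through the plant's own defenses are invisible on agar.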